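Someone sequencing avian reovirus would naturally assume that a cleanup which works on the culture-adapted control will work on field isolates. But those can return tenfold fewer viral reads. Large host nucleic acids probably come through with the virus, and the control possibly escapes the problem through higher titer.

My other reading concerns bacteria swimming in soft agar. Experience with broth says that clear means sparse, yet clear agar near a colony can hold ten million cells per millilitre, possibly partly hidden by haze. In both cases the unfamiliar sample is assigned the habits of the familiar one. Now for my own job.

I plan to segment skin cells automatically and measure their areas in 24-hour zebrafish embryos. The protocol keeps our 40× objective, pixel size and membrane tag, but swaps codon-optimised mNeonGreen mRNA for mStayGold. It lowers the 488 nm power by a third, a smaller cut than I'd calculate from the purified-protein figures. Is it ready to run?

That cut is another prediction carried between unlike samples, so I should expect it to lean toward its origin. The purified protein is my control strain or my broth, and it tells me nothing about how much functional label the skin will contain. Shrinking the cut doesn't make it a measurement. I would lose about a third of my signal, and faint boundaries could vanish, merging cells and inflating their areas.

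It isn't ready. In these embryos mStayGold is only as bright as mNeonGreen, for reasons nobody has established, and the gain is photostability. I'll restore the original power. To confirm it, I'll co-inject each construct with equally tagged mScarlet3, about 40 pg per mRNA, and compare background-subtracted green/red ratios in about 20 embryos each. If they're indistinguishable, the power stays. Otherwise I'll divide it by mStayGold's measured relative brightness.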